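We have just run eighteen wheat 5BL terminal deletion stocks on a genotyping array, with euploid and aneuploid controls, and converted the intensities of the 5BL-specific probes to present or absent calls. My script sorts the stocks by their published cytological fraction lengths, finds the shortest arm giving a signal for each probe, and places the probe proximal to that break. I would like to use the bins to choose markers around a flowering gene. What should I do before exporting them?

True terminal deletions give nested calls: whatever a short arm retains, every longer arm retains too. Your script trusts one positive, so an unseen, reattached distal fragment would drag its probes toward the centromere. Reorder the stocks to minimize nesting violations, since published lengths can misorder breaks. Then call a probe proximal to a break only if that stock and all less deleted stocks are positive. Retest lone exceptions. Where a block of probes appears in one stock but is missing from longer arms, bin it separately and locate it using the remaining stocks.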